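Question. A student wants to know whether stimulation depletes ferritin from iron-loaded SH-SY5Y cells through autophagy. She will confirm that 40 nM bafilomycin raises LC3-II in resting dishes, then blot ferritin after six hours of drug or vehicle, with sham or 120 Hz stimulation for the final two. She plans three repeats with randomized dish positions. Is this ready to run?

Model answer. The plan verifies its inhibitor only in the absence of the intervention. Since an intervention can disrupt inhibition, a response that persists may reflect a faulty block instead of another mechanism. Ferritin loss in stimulated, drug-treated dishes could thus lead her to reject autophagy wrongly.

It needs one addition. Sparse evidence shows that stimulation can nearly cancel bafilomycin's effect on LC3-II in these cells, for reasons not established, so the resting pilot may mislead. She should blot LC3-II in all four experimental groups, harvested as stimulation ends with the drug still present. She should then divide the bafilomycin-minus-vehicle difference under stimulation by that under sham. A value well below one, allowing for replicate variation, rules out claiming autophagy independence from this experiment.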